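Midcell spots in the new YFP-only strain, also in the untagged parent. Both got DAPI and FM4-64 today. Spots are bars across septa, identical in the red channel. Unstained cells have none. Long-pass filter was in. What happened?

The spots are almost certainly FM4-64 bleeding into your YFP channel. The dye is excited well by YFP illumination, and a long-pass emission filter lets its red fluorescence through. Septa stand out because they contain two membranes. That explains why the bars match the red channel, appear in the untagged parent and are absent without staining. DAPI would give a nucleoid pattern instead.

Swap in a YFP band-pass emission filter, around 535/30 nm, and image the stained parent at the same exposure. The bars should vanish or nearly so. If you want direct confirmation, the parent stained with FM4-64 alone should show them again through the long-pass filter.

If some signal remains, reduce the dye to about 0.5 to 1 µg/mL. If you have no suitable filter, leave out FM4-64 and outline the cells by phase contrast. Take YFP before DAPI, since UV exposure can bleach it and convert DAPI to a green-emitting form.

Don't score YFP localization from today's stained images. The lack of spots in unstained cells doesn't mean the fusion has failed, as it could be diffuse or faint. Compare the unstained YFP strain and parent at identical settings, and if they look the same, try a longer exposure and check for full-length fusion on an anti-GFP western.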